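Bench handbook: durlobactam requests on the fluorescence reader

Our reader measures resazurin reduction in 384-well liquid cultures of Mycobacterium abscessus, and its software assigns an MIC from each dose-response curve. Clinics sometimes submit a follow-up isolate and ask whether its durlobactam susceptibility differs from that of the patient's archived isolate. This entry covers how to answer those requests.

1. Never report "unchanged" from the reader alone. Its cultures grow in broth, where PonA1 loss may barely alter an MIC that climbs more than sixteenfold on agar.
2. Spot both isolates onto 7H10 agar with twofold durlobactam steps from 1 to at least 128 mg/L, because solid medium reveals this resistance.
3. After five days, divide the follow-up MIC by the archived isolate's MIC. Flag ratios of four or more, since twofold differences arise by chance.
4. Confirm flagged pairs independently. The evidence comes from laboratory strains, so report reduced susceptibility without predicting treatment failure.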